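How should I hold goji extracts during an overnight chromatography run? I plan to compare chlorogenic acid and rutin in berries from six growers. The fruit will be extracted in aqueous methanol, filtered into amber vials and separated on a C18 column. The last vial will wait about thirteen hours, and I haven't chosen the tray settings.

A long wait at a customary temperature is worth thinking through, because cold can take one ingredient out of action while the rest looks fine. Certain small viruses called virophages, for instance, reportedly lose infectivity in the freezer that was supposed to preserve them.

Such a loss requires a component that tolerates cold badly. Goji does have one, the very apolar ester zeaxanthin dipalmitate. In pigment extracts its signal falls steadily at 10 °C, probably because it crystallizes, so those extracts belong at 20 °C with an antioxidant.

Your targets, however, are polar phenolics in aqueous methanol, a solvent that suits them well. The solubility problem is absent, and cooling should not put your later growers at a disadvantage. Use the ordinary 10 °C tray, cap the vials, and run the whole sequence with your usual standards and blanks.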